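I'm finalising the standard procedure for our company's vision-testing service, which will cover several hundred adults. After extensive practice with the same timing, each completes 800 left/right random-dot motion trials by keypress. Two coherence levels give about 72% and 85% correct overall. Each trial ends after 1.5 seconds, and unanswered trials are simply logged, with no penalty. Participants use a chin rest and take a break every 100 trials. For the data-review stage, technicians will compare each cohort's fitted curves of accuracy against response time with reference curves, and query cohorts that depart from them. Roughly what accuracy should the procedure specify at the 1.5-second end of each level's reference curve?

The overall scores are dominated by responses made well before the cutoff, so they cannot simply be carried to the end of the curve. Accuracies of 72% and 85% correspond to log odds of about 0.9 and 1.7. In a simple accumulation model, these scale with the evidence required before responding. A constant requirement would give flat curves, and variation in evidence quality between trials would produce a moderate decline, leaving the easier level clearly higher.

A constant requirement, however, means letting undecided trials time out. The absence of a penalty might seem to permit that, but an unanswered trial can never be correct, whereas a guess succeeds half the time. People asked to answer generally try to, and extensive practice teaches them when the trial ends. With timing uncertainty of around 10 to 15 percent, they can anticipate the cutoff to within about 0.2 seconds and lower their requirement towards zero as it approaches, although results differ between laboratories on whether people actually do so.

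Longer viewing does not rescue these late responses, because trials with strong evidence have already ended. Those remaining are the ones in which the net evidence is still close to zero. If the requirement falls to a tenth of its typical value, the two accuracies become about 52% and 54%. Even at a fifth, they are only about 55% and 59%, and variation in evidence quality pushes them lower. The two curves should therefore nearly converge.

The keypress delay shifts the timing slightly, but practice incorporates it. The chin rest and breaks limit drift and fatigue, and any remaining lapses also pull late accuracy towards chance. Sparse data matter more, since few of each person's 800 responses will fall near the cutoff.

Specify approximately 50%, or chance, at 1.5 seconds for both coherence levels. I am fairly confident of this, although fitted values may sit a few points higher. Because the endpoint rests on few responses, have technicians query it only when the departure clearly exceeds both that margin and the cohort's fitting uncertainty.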